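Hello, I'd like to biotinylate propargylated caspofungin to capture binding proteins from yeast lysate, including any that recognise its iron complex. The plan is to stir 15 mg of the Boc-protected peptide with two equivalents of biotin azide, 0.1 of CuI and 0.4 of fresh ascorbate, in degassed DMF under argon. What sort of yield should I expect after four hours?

Oxidation of copper(I) is the usual fear, but degassing, argon and fresh ascorbate cover that. I'm more concerned that you are asking a trace of metal to work amid an excess of something that complexes metals. A catalyst has to keep moving between molecules, and a substrate that holds on to it can halt the whole reaction.

Your peptide binds iron, and its many hydroxyls and amides stay exposed after protection. They could tie up your tenth of an equivalent of copper, so the yield could be zero, and you might wrongly discard good biotin azide.

Even with Boc on its amines, caspofungin can fail to click without a ligand, probably through this sequestration. Other labs' experience is mixed, and the azide may matter, so check on a small portion first. Put 2,2′-bipyridine in from the outset: try 0.2 equivalents premixed with 0.2 of CuI, treating those loadings as a first guess, and keep the peptide near 8 mM. After two hours at room temperature, look by LC-MS for loss of alkyne and a product whose neutral mass is the sum of both partners. Warm to 60°C if it's slow, and commit the rest once you see product.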